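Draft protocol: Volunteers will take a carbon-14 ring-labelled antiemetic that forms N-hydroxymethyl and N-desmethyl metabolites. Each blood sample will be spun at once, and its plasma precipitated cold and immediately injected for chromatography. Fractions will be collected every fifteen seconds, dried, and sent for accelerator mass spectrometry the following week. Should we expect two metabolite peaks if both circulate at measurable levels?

Comments: Drying and a week's delay bring to mind samples that keep reacting until products replace the original compounds. Long plasma workups probably turn hydroxylated metabolites into N-desmethyl drug this way, erasing a peak at full recovery.

For that, the lengthy handling must come before separation, and here there is none. You inject fresh, minimally processed plasma, and afterwards the ring label stays in its own tube. Expect both peaks, provided that the column resolves them. Proceed as drafted.

1. Establish retention times with standards.
2. Dry and ship the fractions normally.
3. Subtract background, check column recovery, and assign each peak by its elution time.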